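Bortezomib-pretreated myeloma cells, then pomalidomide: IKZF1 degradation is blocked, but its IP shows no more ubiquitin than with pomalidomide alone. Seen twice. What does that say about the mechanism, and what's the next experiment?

The rescue supports proteasome-dependent degradation, and the flat ubiquitin signal doesn't argue against the usual CRL4-CRBN mechanism. My best bet is that the assay underreports ubiquitylation.

- Deubiquitylases may trim chains in cells or lysate, leaving rescued IKZF1 mostly unmodified. Denaturing lysis prevents the losses after harvest.
- Bortezomib pretreatment may deplete free ubiquitin by trapping it on other proteins before pomalidomide arrives. This varies between systems, so check the inputs for loss of free ubiquitin or ubiquitylated H2A. Simultaneous dosing may help.
- Heavily modified IKZF1 may remain in the pellet or bind the antibody poorly. SDS extraction and a reciprocal ubiquitin pulldown address these.

Next, I'd compare vehicle, 1 µM pomalidomide, 100 nM bortezomib and both added together, harvesting at 30, 60 and 120 minutes. Run your original pretreatment alongside at one time point to see whether timing matters. Include the combination after an hour of 1 µM MLN4924, which inactivates cullin ligases. Lyse in hot 1% SDS, sonicate, and dilute tenfold into Triton buffer with 20 mM fresh NEM. Immunoprecipitate IKZF1, blot for total and K48-linked ubiquitin, and normalise to recovered IKZF1.

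A pomalidomide-induced smear that MLN4924 abolishes supports the expected mechanism, even if bortezomib adds nothing. CRBN knockout would establish the ligase dependence.

If the IP stays uninformative, use tandem ubiquitin-binding entity (TUBE) beads on a native lysate containing NEM and nuclease, then blot for IKZF1. This also avoids the antibody heavy chain, which runs close to IKZF1.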